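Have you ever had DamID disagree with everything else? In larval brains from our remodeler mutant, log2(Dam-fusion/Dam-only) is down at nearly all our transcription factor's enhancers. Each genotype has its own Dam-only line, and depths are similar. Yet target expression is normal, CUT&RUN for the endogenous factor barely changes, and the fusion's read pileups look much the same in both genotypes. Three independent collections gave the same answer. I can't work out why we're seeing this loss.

My best bet is that your Dam-only signal has gone up at those enhancers. If the ratio falls while the fusion holds steady, the denominator is the suspect, and your CUT&RUN and expression data both argue that the factor is still bound. Three collections would faithfully reproduce any of these causes:

- The mutant has more accessible enhancers. This is likeliest, since Dam-only reports accessibility and you have mutated a remodeler. The fusion may not rise in step because tethered methylation is already near saturation. Expect a local Dam-only gain, and analyze it as a separate phenotype.
- The two Dam-only lines differ. Insertion site, driver dose or a construct mutation can change methylation levels, and a less saturated control shows sharper peaks at open chromatin. Expect differences across most open regions, and fix this by crossing the same Dam-only insertion into both backgrounds with matched induction.
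- Normalization has shifted the ratios. Pipelines that scale each fusion/control pair separately can introduce an offset between genotypes. Expect unbound regions to shift too, and reprocess all samples with a common approach.

The quickest test needs no new samples. Count reads per GATC fragment and compare mutant with wild type for Dam-only alone, then for the fusion alone. Do this at your enhancers, at similarly accessible regions your factor doesn't bind, and in background regions. As a diagnostic, also divide both fusions by the wild-type Dam-only. If the loss disappears, the control is driving it, though that shared denominator shouldn't be your final analysis.

If Dam-only is up, ATAC-seq on stage-matched brains should separate a real accessibility gain from a line artifact. Match by developmental stage, since remodeler mutants are often delayed. If ATAC is unchanged, rebuild the control line, bearing in mind that whole brains can hide changes confined to your driver's cells.

For now, I wouldn't report reduced binding. Show the two Dam channels separately and base the occupancy claim on CUT&RUN.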